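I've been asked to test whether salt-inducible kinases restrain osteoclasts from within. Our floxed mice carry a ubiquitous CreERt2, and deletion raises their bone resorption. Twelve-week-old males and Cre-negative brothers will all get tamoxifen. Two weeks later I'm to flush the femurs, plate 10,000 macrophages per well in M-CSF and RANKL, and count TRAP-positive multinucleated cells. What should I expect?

Tamoxifen's own action on bone comes to mind first, but both groups receive it. What bothers me more is that my samples only start being treated alike at harvest. Living material can hold a state acquired earlier and display it in a perfectly uniform assay. Fat from a fasted rat, for instance, fails to show a response to angiotensin II that fat from a fed rat shows in the same medium, probably because a signalling protein has run low.

My knockout precursors will have spent a fortnight among mutant stroma, cytokines and hormones, which could prime them or change their proportions. I couldn't deduce the direction, but for these kinases it is known: expect more osteoclasts. That would match the mice, and I'd be tempted to call it cell-intrinsic.

Yet deleting the same genes in culture has no detectable effect, so carry-over from the animal may explain the whole increase. I can't offer these cultures as support for an intrinsic role. I'll ask for uninjected mice of both genotypes and split each macrophage preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. After confirming loss by immunoblot, I'll add RANKL, including a submaximal dose. My estimate will be the treated-minus-vehicle difference in Cre-positive cells, less that difference in Cre-negative cells.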